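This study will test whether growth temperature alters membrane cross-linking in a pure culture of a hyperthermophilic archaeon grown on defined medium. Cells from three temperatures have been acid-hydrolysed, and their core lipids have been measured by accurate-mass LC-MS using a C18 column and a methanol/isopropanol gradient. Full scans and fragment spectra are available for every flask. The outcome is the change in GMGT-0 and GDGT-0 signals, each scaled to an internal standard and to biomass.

We will use the customary search window, a few minutes ahead of the unbridged lipid. Such a window fails for the branched compound brGMGT-1a, which elutes slightly behind brGDGT-1a on C18. This archaeon makes isoprenoid tetraethers, however, so earlier elution is the correct expectation.

We will locate GDGT-0 at m/z 1302.323 and seek GMGT-0 before it at m/z 1300.307. Routine inspection of the fragment spectra will distinguish GMGT-0 from GDGT-1, which shares its mass. Confirmed areas will then be normalised and compared across temperatures.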